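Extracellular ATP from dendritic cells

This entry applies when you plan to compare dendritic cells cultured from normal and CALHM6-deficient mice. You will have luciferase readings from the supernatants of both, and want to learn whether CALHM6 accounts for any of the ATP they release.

1. Collect ATP over three hours of stimulation, because brief calcium removal, although effective for CALHM1, misses CALHM6-dependent release in mouse macrophages.
2. Use calcium-containing medium with 50 µg/ml poly(I:C) and 100 ng/ml LPS to stimulate, and 1 mM ARL 67156 to preserve ATP.
3. Subtract each genotype's inhibitor-only baseline and compare the rises, to isolate CALHM6's contribution. Check LDH, since lysis also frees ATP.
4. Pilot this first, because it is established only in mouse bone marrow-derived macrophages. Adopt it if the genotypes separate, and never exclude a role on chelation alone.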